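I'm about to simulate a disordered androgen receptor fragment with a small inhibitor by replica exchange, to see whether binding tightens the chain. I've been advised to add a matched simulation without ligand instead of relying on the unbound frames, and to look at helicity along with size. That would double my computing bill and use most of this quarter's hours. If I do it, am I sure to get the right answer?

No. The extra run exposes a disagreement between baselines, but it does not guarantee a converged one. You still need it: in this fragment, unbound frames are about 1 Å more expanded than a ligand-free (apo) simulation, so relying on them makes the chain appear to tighten.

The reason for the gap is unsettled. The ligand may favor compact conformations, with binding timescales leaving extended ones behind in the unbound pool. Or the runs may be offset by slow sampling, in which case one apo run is itself unreliable. The comparison reveals the gap under both explanations.

Here is how I would spend the hours.

First, give both systems the same protocol and similar length. REST2 works with 16 replicas covering solute temperatures of 300–500 K, 4.0–5.0 μs per replica, a 7.5 nm box and 20 mM NaCl.

Second, take the 300 K replica and mark frames as bound wherever a protein–ligand heavy-atom pair is within 6.0 Å. Get the radius of gyration (Rg), with blocking errors, for bound, unbound and apo frames.

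Third, score each frame's helicity. For every six-residue window, divide the Cα RMSD from an ideal helix by 1.0 Å to get x, then add up (1 − x⁸)/(1 − x¹²) to get Sα. This matters because, depending on the ligand, the compact helical population can rise by about 20 percentage points with no movement in mean size.

Fourth, draw bound and apo free energy surfaces over Rg and Sα. Count frames with Sα > 6.0 and Rg < 1.3 nm to begin with, fit those boundaries to your apo surface, and vary the Sα cutoff.

Pay for the apo run this quarter, and expect it to come out smaller than your unbound frames. If that gap exceeds the errors, report both baselines with the compact helical comparison, and put next quarter's hours into trying longer runs or independent repeats before you claim tightening.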